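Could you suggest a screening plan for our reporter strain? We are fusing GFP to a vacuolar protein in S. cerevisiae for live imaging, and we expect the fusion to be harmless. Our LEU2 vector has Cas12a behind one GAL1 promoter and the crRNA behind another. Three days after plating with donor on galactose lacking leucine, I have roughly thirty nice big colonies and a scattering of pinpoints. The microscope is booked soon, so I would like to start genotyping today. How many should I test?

Most people would start with those thirty big colonies, assuming that edited cells escape cutting and grow fastest. With your vector, that favors failures. Its two GAL1 promoters can recombine, probably removing part of the editing system while leaving LEU2. Those cells race ahead, while cells that still express Cas12a and repair breaks lag. Your best candidates are the pinpoints, however harmless the fusion is.

1. Confirm on the map that there are two separate GAL1 copies, because this advice depends on it.
2. Return the plates to 30°C until day four or five, when the small colonies should be pickable. If they are crowded, plate a transformation more thinly on the same medium so that neighbors do not dictate size.
3. Take eight to twelve small, well-separated colonies. This choice matters most. Write down their sizes before you restreak them.
4. Amplify the locus with primers outside both homology arms, and sequence only clones with a clean insertion band. Some small colonies may still be unedited.
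5. Use the edited fraction, p, to plan further picks. Testing n = ln(0.05)/ln(1 − p) colonies, rounded up, gives a 95% chance of at least one positive. If p were 0.3, you would need nine.
6. Unless this vector has already been characterized, genotype several big colonies alongside. Support for the rule is limited to a few related plasmids, and the gap may differ for yours.
7. Cure confirmed clones of the plasmid and grow them beside the parent before imaging. If they remain slow, look for a petite mutation or an unexpected cost of the fusion.

If you also plated a control without donor, do not discard the crRNA just because big colonies appeared there. Recombined plasmids can produce those even when the guide works well.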